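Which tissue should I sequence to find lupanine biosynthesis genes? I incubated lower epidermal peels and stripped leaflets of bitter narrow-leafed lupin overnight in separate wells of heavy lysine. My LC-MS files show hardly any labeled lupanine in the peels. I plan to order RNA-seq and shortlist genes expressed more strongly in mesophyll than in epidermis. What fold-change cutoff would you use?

Hold off on the cutoff, because that filter could discard the genes you want. Lupin epidermis is a major producer, but it loses nearly all its alkaloids within hours in medium. Compare unlabeled lupanine in fresh and incubated peels to check yours. Analyzing the medium may not help, since the loss could reflect metabolism as well as export or cell death.

Establish the source by labeling whole leaves and peeling only at harvest.

1. Detach leaves from plants four to six weeks old. Supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole under normal growth conditions. Give controls unlabeled lysine.
2. Take at least three leaves each at 0, 6, 10, 18 and 24 hours. Early samples catch the product before it spreads far.
3. Peel the lower epidermis and immediately freeze peel and remainder separately in liquid nitrogen.
4. The remainder includes upper epidermis. For mesophyll with some veins, attach a piece to a slide upper side down, freeze it on dry ice and scrape.
5. Measure unlabeled and fully labeled lupanine at m/z 249.196 and 266.240, plus labeled lysine, possibly as its deaminated fragment. Normalize to tissue mass and an internal standard.
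6. Plot labeled lupanine and percent labeling, 100 × labeled / (labeled + unlabeled). A source should tend to lead in both, although existing pools affect percentages. Check that it did not simply receive more lysine.
7. Since rapid import remains possible, confirm with early mass spectrometry imaging or qPCR for lysine decarboxylase and copper amine oxidase in fresh tissues.

Then sequence freshly dissected material and rank genes enriched in the confirmed source. Expect that to be epidermis, but let your time course decide, because the evidence across cultivars is thin. Locating steps beyond lupanine may need longer feeding.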